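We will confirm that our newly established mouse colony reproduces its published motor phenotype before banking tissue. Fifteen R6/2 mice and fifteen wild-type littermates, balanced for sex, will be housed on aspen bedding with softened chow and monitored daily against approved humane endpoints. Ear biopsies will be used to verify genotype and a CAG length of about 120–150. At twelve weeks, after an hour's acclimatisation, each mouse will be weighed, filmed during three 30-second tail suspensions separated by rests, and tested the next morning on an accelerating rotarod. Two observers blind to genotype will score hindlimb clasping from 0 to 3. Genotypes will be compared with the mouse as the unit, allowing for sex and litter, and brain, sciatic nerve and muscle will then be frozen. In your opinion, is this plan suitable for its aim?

R6/2 mice carrying roughly 120 to 150 CAG repeats normally show clear clasping and poor rotarod performance by twelve weeks, so the age and tests suit the aim. The most plausible way for a new colony to depart from that picture is repeat instability, since very large expansions can delay disease despite a positive genotype. Measuring repeat length addresses this directly. Ear tissue will not capture further expansion in the brain, but it is appropriate for checking the inherited allele.

A misleading positive result could arise if the mice were simply weak, dehydrated or frightened. Softened chow, daily monitoring and acclimatisation reduce those possibilities, and recorded weights help interpretation. Lower body weight tends to favour rotarod performance, so it is unlikely to manufacture a deficit. Muscle wasting may contribute, but it belongs to the phenotype being confirmed. Likewise, a first rotarod session mixes learning with coordination, which would matter more if the aim were to identify a mechanism.

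Losses before testing could leave an unusually mild group, because twelve weeks approaches late disease and these mice can have seizures on handling. However, most should reach that age, and losing the worst affected would tend to shrink a difference that is expected to be large. Fifteen mice per genotype leaves reasonable room for this. Fatigue from three brief suspensions should have passed by the next morning.

Visible tremor or small size might reveal genotype to the observers, but sustained clasping is conspicuous on film, and rotarod latency provides a separate measure. Clasping occurs in many neurological disorders, yet that lack of specificity is harmless when verified carriers are compared with their littermates. Brief testing shared by both groups is also unlikely to compromise general tissue banking.

None of these risks appears large enough to produce a false confirmation or conceal the expected phenotype. The plan is very likely to meet its aim and should go ahead as written.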